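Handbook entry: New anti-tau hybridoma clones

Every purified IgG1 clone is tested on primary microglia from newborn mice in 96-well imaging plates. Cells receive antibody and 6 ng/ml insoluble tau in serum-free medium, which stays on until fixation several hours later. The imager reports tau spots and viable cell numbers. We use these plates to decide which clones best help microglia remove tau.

1. Premix tau with 0.01–10 µg/ml antibody for 40 minutes at 37°C so that complexes form. Include isotype, tau-only and untreated wells, and fix once control tau clearly exceeds background.
2. Stain a distant epitope with a non-mouse antibody to limit masking and avoid detecting the clone itself.
3. Calculate 1 − clone/isotype from above-background spot area per viable cell, and favour high scores across doses and three preparations. Never rank by brightness. Fcγ receptor engagement drives degradation, so good clones may halve staining, whereas complexes unable to engage can double it.
4. Retest hits with an effectorless variant or receptor blockade. A rebound argues against masking or simple obstruction of uptake.
5. Titrate chloroquine from one hour beforehand, with and without antibody. Rescue implicates lysosomes, although it includes basal degradation.
6. Confirm acidic delivery using pHrodo-labelled antibody, with and without tau, because free antibody enters too.
7. Recheck the direction after changing cells, isotype, tau dose or detection, because these expectations have a narrow evidence base.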